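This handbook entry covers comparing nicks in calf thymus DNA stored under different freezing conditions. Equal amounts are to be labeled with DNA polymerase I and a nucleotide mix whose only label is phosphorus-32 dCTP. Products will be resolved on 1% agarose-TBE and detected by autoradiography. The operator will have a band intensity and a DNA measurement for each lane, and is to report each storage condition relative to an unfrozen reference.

1. Confirm the label and readout, since they determine sample preparation. In near-infrared versions of this assay, limited experience shows fluorescent impurities running near DNA with CF680R-dUTP and some Atto680-dUTP batches. Those versions require an unpurified no-polymerase check per batch, with cleanup such as a P30 column for CF680R or appreciable background. This procedure has no dye-dUTP stock and detects its label by radioactivity, so it needs no cleanup for those impurities.

2. Label all samples under identical conditions, with the usual assay controls, so that differences reflect the DNA.

3. Stop the reactions and load them directly. Electrophoresis carries the free nucleotide well ahead of genomic DNA. Follow local radiation rules for the gel and running buffer, since both can contain unincorporated label.

4. Record the DNA in each band, and keep the autoradiographic exposure within the linear range. Unequal loading or saturation would distort the comparison.

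5. Divide each radioactive band signal by its DNA measurement, and report these directly loaded samples relative to the unfrozen reference.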